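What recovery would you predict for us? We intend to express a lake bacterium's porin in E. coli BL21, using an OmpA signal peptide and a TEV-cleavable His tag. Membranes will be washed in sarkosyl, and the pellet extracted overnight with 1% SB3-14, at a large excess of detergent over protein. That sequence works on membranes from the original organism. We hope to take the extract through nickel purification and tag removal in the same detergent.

Too little detergent is the usual fear, and your large excess covers it. I would look instead at the order of operations. How well something dissolves can depend on what it has already been through, and a sequence proven on one source may not suit another.

Your porin meets sarkosyl before its extractant. In E. coli, that can leave a porin insoluble in SB3-14 even though the same detergent extracts it from untreated membranes, and native-host success is no guarantee. Many porins are unaffected, and the evidence is one unexplained case, so I can't give a percentage. You may get very little, in a way that looks like misfolding.

Find out on small portions, extracting total membranes directly beside sarkosyl-washed ones. Use 1% SB3-14 and 5% Elugent, spin at 100,000 × g for an hour, and blot equivalent amounts of the wash, extracts and pellets. If the untreated portions do much better, drop the sarkosyl. Even with good extraction, your tag may stay on, because SB3-14 can inactivate TEV protease. Try a digest in each detergent, with Elugent as the likelier choice for the full preparation.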